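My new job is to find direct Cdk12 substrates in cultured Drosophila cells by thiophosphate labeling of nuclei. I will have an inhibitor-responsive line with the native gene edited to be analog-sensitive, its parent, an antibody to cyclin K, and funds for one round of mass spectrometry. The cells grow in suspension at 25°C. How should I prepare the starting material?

What I know about this line concerns loss of function, whereas what I need is accumulation of product. One doesn't guarantee the other. An enzyme might be too dilute, or find its sites too full, to add much label.

Human CDK12 knock-in nuclei can underperform like this, though nobody has separated those explanations. I can't assume flies behave alike, but if they do, my single run will overlook real targets.

Since an inhibitable knock-in may still be too feeble for mapping, I'll make a version expressing extra tagged analog-sensitive Cdk12. I'll check its level by immunoblot, then precipitate the tag and probe for cyclin K. Next I'll compare parent, knock-in and supplemented nuclei on a thiophosphate ester blot. If the knock-in is faint and the extra kinase clearly lifts specific labeling, I'll harvest the supplemented line in duplicate, at about 1 mg of nuclear protein each.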